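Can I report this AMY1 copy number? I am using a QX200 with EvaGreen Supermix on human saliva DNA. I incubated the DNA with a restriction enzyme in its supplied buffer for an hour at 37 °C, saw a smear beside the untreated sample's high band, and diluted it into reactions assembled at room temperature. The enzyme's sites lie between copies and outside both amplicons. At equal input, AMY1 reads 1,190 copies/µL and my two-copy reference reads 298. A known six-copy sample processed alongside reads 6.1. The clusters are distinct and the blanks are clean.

Yes, the ordinary calculation applies, and it gives about eight copies per diploid genome.

Repeated genes can be undercounted when the enzyme goes straight into the supermix and is trusted to work during setup. HindIII-HF and BamHI-HF, for example, may leave DNA largely intact in QX200 EvaGreen Supermix at room temperature. Copies that remain joined then share a droplet and register as one molecule. Anyone relying on that arrangement should check their enzyme, mix and temperature on a gel.

Your DNA was cut before it ever met the supermix. You used the enzyme's own buffer at 37 °C and saw the resulting smear, so nothing depended on cutting at the bench. A smear alone would not prove that all the repeats had separated, but your six-copy control also came out right. You have no need for an extra incubation or a temperature comparison.

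Finish the analysis as you normally would.

1. Confirm that each well has enough accepted droplets, commonly at least 10,000, and that the threshold lies between the clusters.
2. Use the software's concentrations. These already allow for molecules sharing droplets by chance, through the relation that mean copies per droplet equals −ln(fraction of negative droplets).
3. Divide the target concentration by the reference concentration and multiply by two. Your inputs were equal, so there is no dilution factor, and 2 × 1,190 / 298 = 7.99.
4. Attach a confidence interval. The relative standard error of the ratio is approximately the square root of the sum of the two squared relative standard errors. Use replicate wells if you have them, since separate target and reference wells also differ through pipetting.

Report the estimate with its interval, and call it eight copies if that interval excludes seven and nine. Include the digestion conditions and the control value in your methods.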